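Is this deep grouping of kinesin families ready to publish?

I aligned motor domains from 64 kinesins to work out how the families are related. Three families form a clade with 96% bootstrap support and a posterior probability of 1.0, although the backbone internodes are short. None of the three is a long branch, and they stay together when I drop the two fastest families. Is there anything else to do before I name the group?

Rank all your sequences by divergence without using your tree, and see whether those three families are simply the slowest. When faster lineages attract each other, slow ones are left together by retained ancestral residues. This short-branch exclusion can earn high support and survive your deletion test, because moderately fast lineages remain.

1. Test each sequence's amino acid composition against the mean by chi-square. Passing argues only against compositional bias.
2. Count each sequence's unique substitutions at columns invariant in all but one or two sequences. Count two changes in a column only if they are clearly independent.
3. Generate 100 random sequences of alignment length with average amino acid frequencies. Add each separately, run parsimony with 20 random addition orders, and record where it attaches, including stems. They tend to join divergent branches.
4. Remove sequences or groups attracting at least 5%, and repeat for about four rounds. This repetition is essential, since extreme branches mask moderate ones. Once chance attachment nears 5%, compare ranks instead.
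5. Redo both measures with only the slowest member of each remaining family, since relatives hide each other's divergence. Count only single unique substitutions, keeping a few outside sequences to identify conserved columns. Reestimate likelihood branch lengths and compare terminals with internodes. With short internodes, a roughly twofold contrast between neighbors may matter.
6. Map known functional differences onto the tree, because shared constraints can also group unrelated proteins.

If your families stay slowest throughout, suspect exclusion, especially if their sister is next slowest. If they are locally fastest, suspect long-branch attraction. Whenever divergence or function predicts the clade, report it as indistinguishable from artifact. Otherwise, accept it provisionally if it survives model and sampling checks.

This heuristic rests mainly on one protein, untested by simulations or profile mixture models, and slow families may be true relatives. Look for corroborating indels or intron positions.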